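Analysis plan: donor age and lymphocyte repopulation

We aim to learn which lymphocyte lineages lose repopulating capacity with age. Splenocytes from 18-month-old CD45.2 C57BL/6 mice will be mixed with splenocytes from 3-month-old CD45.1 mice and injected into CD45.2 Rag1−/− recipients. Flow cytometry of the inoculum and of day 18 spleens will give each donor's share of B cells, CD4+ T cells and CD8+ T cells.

Every run will include a reference arm receiving young CD45.2 cells with the same young CD45.1 competitors, matched for hosts, sex, dose and harvest day. Comparison with the inoculum alone is inadequate because normal CD45.1 CD8+ cells can gain two- to tenfold in these hosts while CD4+ and B cells remain level. We could mistake that pattern for selective CD8+ aging.

For each recipient and lineage, we will calculate L = log2(output ratio/input ratio), expressing ratios as CD45.2/CD45.1. The age effect will be mean L in the aged arm minus mean L in the reference arm, assuming that age and marker effects multiply. Its confidence interval will come from a model with run as a block.

Because the background skew is variable and thinly documented, our own reference animals will determine its size and our subsequent group sizes. Any run lacking them will be reported as confounded with congenic background.

We will confirm effects using aged CD45.1 donors against young CD45.2 competitors. Claims about expansion will also require absolute counts and measurements of division and death.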